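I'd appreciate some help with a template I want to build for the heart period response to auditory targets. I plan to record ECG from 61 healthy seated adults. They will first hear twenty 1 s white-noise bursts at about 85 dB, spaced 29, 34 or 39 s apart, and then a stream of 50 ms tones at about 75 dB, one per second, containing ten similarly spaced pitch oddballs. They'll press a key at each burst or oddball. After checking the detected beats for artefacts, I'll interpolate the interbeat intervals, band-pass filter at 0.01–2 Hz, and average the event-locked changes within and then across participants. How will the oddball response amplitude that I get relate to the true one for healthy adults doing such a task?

Your averaged amplitude should be close to the true mean response for healthy adults doing this task, with modest sampling error and no large systematic bias.

The fixed order is worth a thought, since the noise bursts could leave people aroused or adapted. To distort your template, though, they would have to change the brief response to each oddball. A lingering shift in resting heart period is largely removed by the 0.01 Hz high-pass filter and by measuring change from the pre-event baseline. The cardiac response to an 85 dB burst subsides within tens of seconds, whereas your oddball block lasts nearly six minutes. Habituation is also largely specific to the repeated stimulus, and a rare pitch change requiring a key press is a different event that stays relevant throughout. Order would matter more if you were attributing a difference between tasks to stimulus type, but it should have little effect on this estimate.

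The timing and processing suit the signal. Gaps of 29–39 s allow each response to resolve almost completely before the next, and the main deflections unfold over several seconds, well within your passband. Responses to the standard tones are small and form a nearly steady background. Breathing-related fluctuations can exceed the response on a single trial, but those not locked to the event will mostly cancel over about 610 trials. As a rough estimate, 50 ms of background variation falls to about 2 ms in the grand average, with differences between people adding some further uncertainty.

You can use the grand average as your template for the response to a detected auditory target, including its key press, and calculate its confidence band from the 61 participant averages.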